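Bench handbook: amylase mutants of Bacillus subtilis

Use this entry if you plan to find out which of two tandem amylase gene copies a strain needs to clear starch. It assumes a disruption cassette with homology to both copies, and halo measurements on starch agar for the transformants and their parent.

1. Pick about twelve colonies from separate transformations, so that insertions are independent.

2. Locate each cassette by copy-specific PCR, because normal halos alone cannot demonstrate redundancy. Pneumococcal duplications with strongly transcribed junctions can, for unexplained reasons, yield only first-copy knockouts with unchanged phenotypes. Bacillus might do likewise.

3. Amplify the junction beside a parental control. Discard junction losses and double insertions, since neither isolates one copy's role.

4. Compare halos by genotype. If one knockout is absent, draw no conclusion about that copy until you have tested it another way.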